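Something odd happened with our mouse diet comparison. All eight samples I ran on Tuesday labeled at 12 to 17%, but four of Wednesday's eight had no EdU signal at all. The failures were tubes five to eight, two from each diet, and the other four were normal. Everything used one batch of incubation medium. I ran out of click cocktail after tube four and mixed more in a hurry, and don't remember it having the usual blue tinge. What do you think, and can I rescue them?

The second cocktail was almost certainly missing something, and there's a good chance you can rescue all four. The failures follow the new mix exactly and span both diets. Copper is my first suspect given the missing blue, although a far-red dye azide also looks blue and could be what was left out. Omitted or oxidized ascorbate is next. Any of these leaves the incorporated EdU unreacted and available for another click.

Keep the fixed cells cold and dark. Wash them twice in PBS, avoiding EDTA and sodium azide, which interfere with the reaction. Make fresh cocktail to your usual recipe, ticking off each component and adding freshly dissolved ascorbate last. Use it within 15 minutes, incubate for 30 minutes in the dark, then wash and repeat the DNA stain.

Try half of one failed sample first, alongside a no-EdU control and some known labeled, unclicked cells if available. If the signal returns, do the rest, and re-click part of a good Wednesday sample to check that a second round doesn't shift the percentage. Spare unclicked aliquots are even better if you kept them.

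If the positive control works but these stay blank, they probably missed the EdU or permeabilization. Repeat the permeabilization and click once, then redo the incubation with fresh samples if necessary. Don't count the failures as zeros in the diet comparison.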